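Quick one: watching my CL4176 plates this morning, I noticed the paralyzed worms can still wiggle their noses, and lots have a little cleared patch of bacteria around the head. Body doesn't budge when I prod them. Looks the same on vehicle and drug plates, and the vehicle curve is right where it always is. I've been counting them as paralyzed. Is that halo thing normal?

Yes, the halo is normal, and you're right to count those worms as paralyzed. In CL4176 the head keeps moving after the body has stopped, so the worm eats and sweeps away the bacteria within reach. A cleared patch around the head, or head movement with no body movement after prodding, is a standard scoring criterion.

With your vehicle curve where it always is and the same appearance on the drug plates, there's nothing to fix. A protective drug would be expected to delay paralysis, and the worms would look the same once they got there.

Keep the prod as your deciding test, since a halo takes time to form and a newly paralyzed worm may not have one yet. If you aren't already picking off paralyzed worms as you score them, it makes the next count quicker and avoids counting any twice.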